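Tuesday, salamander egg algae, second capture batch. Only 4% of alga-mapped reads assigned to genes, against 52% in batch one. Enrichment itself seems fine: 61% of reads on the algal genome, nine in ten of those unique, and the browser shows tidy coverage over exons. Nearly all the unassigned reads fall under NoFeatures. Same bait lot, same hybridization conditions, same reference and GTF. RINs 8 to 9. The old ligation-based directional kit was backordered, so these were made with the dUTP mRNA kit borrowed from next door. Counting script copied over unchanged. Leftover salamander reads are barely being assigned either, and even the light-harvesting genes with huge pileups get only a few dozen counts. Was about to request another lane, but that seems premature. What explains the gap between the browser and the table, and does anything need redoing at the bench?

This is almost certainly the strandedness setting. Ligation-based directional kits generally put read 1 on the sense strand, while dUTP kits put it on the antisense strand. My unchanged script is therefore looking for genes on the wrong strand and reporting NoFeatures, while the browser shows coverage regardless of orientation. That also explains why the salamander reads fail. Nothing needs redoing at the bench, and I don't need another lane.

To confirm, I'll recount one batch two BAM in featureCounts with -s 0, -s 1 and -s 2. I expect -s 2 to restore assignment to around 50%, with -s 1 reproducing the 4%. Then I'll recount all of batch two with -s 2 and leave batch one at -s 1. The existing alignments should be fine, though any strand flags in the aligner or coverage scripts need updating too.

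If that doesn't rescue it, I'll run RSeQC's infer_experiment.py and check that the script really points to the GTF loaded in the browser.

Kit and strandedness should go in the sample sheet so the script reads them per library. Before merging counts, I'll check a PCA and include batch in the model, since the kits have different biases. That only works if my conditions are represented in both batches.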